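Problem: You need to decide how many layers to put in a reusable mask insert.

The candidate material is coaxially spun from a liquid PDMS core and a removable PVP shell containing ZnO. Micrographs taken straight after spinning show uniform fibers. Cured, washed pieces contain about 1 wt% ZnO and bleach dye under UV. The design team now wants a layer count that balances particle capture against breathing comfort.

First find out whether one finished layer passes air. Measure its permeability at 100 Pa and image it after washing. Mask materials pass roughly 80–180 L/(m²·s), but silicone cured inside a ZnO-bearing shell can end up as a film that passes almost nothing. No layer count will fix that.

Your existing data cannot exclude this. The shell holds the fiber shape regardless of the core's state, a film can form with only about 1 wt% retained, and sealed surfaces still bleach dye. The particles may impede curing or encourage core and shell to mix, although neither explanation is proven.

If the layer has fused, remake it with the ZnO added last.

1. Spin with a particle-free shell onto mesh at 100 °C, and hold that temperature for 24 hours. Make several extra mats as controls, since even plain ones often miss the airflow range.
2. Strip the PVP with three ethanol rinses.
3. Place the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of the membrane's mass. Divide ZnO mass by concentration to get the volume. A 100 mg mat supplied at 10% needs 10 mg, or 40 mL at 0.25 mg/mL.
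4. Illuminate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.
5. Recheck airflow and fiber fusion against the controls.
6. Among the breathable mats, select the lowest loading with adequate activity relative to a UV-exposed, particle-free mat.

Now work out the layer count by measuring both capture and airflow on real stacks of finished material. Alcohol rinses remove electrostatic charge, so expect one layer to let roughly a third of submicron particles through. Each added layer also raises breathing resistance, so accept a stack only if it meets both requirements.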